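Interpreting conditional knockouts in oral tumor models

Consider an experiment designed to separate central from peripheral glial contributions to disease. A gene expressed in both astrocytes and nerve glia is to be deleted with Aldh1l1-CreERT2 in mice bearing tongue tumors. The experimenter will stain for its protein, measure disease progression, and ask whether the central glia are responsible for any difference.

This driver alone cannot make that separation, because it can also lower the protein in tongue nerves. Schwann cell recombination is the probable explanation, although secondary effects may contribute. The decrease is documented for Cav2 in one driver line and should be checked for other proteins and lines. Give Cre-positive mice and their Cre-negative floxed littermates identical tamoxifen courses, then compare staining in independently outlined nerves. A local manipulation is worth trying to distinguish the populations. Without such evidence, regard the nerves as affected and attribute the phenotype to Aldh1l1-expressing cells jointly.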